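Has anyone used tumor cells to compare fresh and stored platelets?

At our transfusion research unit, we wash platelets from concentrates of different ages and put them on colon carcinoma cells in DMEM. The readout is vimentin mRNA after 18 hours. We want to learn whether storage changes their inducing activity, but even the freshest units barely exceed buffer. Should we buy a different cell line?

Check the medium before replacing the cells. Washed platelets entering DMEM suddenly encounter around 1.8 mM calcium and may spend themselves before touching the monolayer. A new line would face the same problem.

Take a fresh unit and prepare wells for 0, 1, 1.5, 2, 2.5 and 3.5 mM EGTA. Calculate stock volume as target concentration × final volume ÷ stock concentration. Pipette the EGTA in, then follow at once with platelets at 2 × 10⁷/mL. Make matching rows with buffer and with 20 ng/mL TGF-β, and harvest as usual.

You want the highest platelet-driven expression at which those two rows and cell adhesion stay normal. About one EGTA per calcium, or 2 mM, is a sensible first guess. Resist adding extra for safety, as going past 3 mM can all but shut induction down.

The supporting data are sparse and early activation is an inference, so trust your own curve. Then hold the dose constant across storage ages. Run any aggregation tests separately, because chelation can distort them.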